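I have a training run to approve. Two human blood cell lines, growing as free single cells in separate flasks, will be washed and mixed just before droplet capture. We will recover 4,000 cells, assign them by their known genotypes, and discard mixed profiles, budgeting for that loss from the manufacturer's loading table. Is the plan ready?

Overlapping marker genes won't confuse the assignments, because we are using genotypes. What makes me pause is the assumption that units arrive independently. Units that arrive together get counted as one large one, as when several transmitter vesicles at an overactive fly synapse probably release together and pass for a single vesicle.

In digested epithelia, lingering junctions probably explain why doublet estimates can climb to about 30% despite sorting. The loading table then offers no assurance, and mixed clusters need comparing with synthetic parental mixtures.

That requires neighbours that were attached to begin with. These cells grow unattached, and the lines meet only at loading. Mixed pairs will arise by chance co-encapsulation, which is what the table describes. I will approve the run as written.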